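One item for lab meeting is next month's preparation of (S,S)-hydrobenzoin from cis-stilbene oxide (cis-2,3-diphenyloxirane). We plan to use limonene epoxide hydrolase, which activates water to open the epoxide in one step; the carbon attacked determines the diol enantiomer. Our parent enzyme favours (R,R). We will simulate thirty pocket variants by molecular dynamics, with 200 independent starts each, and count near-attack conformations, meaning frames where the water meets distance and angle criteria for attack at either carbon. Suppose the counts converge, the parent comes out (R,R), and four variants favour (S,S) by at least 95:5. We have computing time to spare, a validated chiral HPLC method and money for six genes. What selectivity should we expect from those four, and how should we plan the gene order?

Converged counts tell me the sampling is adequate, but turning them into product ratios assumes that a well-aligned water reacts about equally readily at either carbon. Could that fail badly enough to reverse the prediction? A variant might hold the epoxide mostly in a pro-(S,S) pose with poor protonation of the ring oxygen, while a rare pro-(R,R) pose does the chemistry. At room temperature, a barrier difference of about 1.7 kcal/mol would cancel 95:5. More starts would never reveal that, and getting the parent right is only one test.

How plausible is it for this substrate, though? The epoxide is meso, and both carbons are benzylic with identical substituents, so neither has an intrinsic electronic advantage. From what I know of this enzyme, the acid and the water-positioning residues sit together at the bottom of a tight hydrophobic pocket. Both routes share that machinery, but what happens between a counted frame and the transition state? My simulated water stops at contact distance. To react it must push closer, past the hydrogens of a phenyl ring, while the carbon flattens and drives that ring towards the pocket wall. The ring must also turn to overlap with the breaking bond. A tight chiral pocket can allow these movements at one carbon and obstruct them at the other, however symmetric the free substrate is.

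Such strain and lost conjugation can readily exceed 1.7 kcal/mol, and my mutations alter exactly the walls responsible. The parent's agreement therefore says little about the variants. Any of the four could be selective, nearly racemic or in favour of (R,R), and a good (S,S) enzyme could sit among the other twenty-six.

I will propose choosing the genes from transition-state energies, with no variant dropped for its counts. For each of the thirty, I will build a quantum cluster of the active site and its lining, and optimize attack at both carbons from the plausible substrate orientations, starting with the parent as a control. The six genes will go to variants whose (S,S) transition state lies clearly lower and whose barrier permits useful turnover. Those energies are approximate too, so HPLC will decide which enzyme goes into the preparation.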